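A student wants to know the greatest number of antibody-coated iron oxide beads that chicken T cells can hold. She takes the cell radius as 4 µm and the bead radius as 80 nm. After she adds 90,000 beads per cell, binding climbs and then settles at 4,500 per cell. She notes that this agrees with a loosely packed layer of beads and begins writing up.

**Has she shown that the surface is full?**

She has not. A single incubation may level off at roughly half of capacity, even with 95% of beads unbound. Possibly only a small fraction bind well, and that fraction becomes exhausted. The evidence for this behaviour covers few products, so she must check hers.

**What should she do next?**

She should replace the beads repeatedly. After 30 minutes at 4°C, she pellets the cells at 300 × g for 10 minutes, removes the supernatant and resuspends them with the same dose of unused beads. She measures twice-washed samples after one to five rounds, including antigen-negative cells to reveal accumulating background. Capacity is the level at which another round adds nothing, and three rounds may suffice. If loading never rises, her first value stands.

**Why does the agreement with geometry not settle it?**

Close packing allows 0.91 × 4R²/r², or 9,100 beads here. Reasonable choices of radii and packing fraction move that estimate severalfold, so many different plateaus could be made to match.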